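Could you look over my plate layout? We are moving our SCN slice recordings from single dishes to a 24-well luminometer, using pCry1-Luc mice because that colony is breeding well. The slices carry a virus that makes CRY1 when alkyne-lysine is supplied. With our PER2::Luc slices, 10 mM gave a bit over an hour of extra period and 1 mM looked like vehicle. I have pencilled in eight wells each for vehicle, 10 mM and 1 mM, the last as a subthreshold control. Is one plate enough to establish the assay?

Your new mice have native PER2, whereas your old ones had luciferase fused to this binding partner of CRY1. SCN from the fusion line responds less to added CRY1, so your subthreshold control will probably lengthen the period. If you kept that label, you could mistake a real response for a faulty assay. Matching baseline periods would not rule this out.

First, rewrite your predictions by adding 0.7–1 h to the old drug effects. Expect most of an hour at 1 mM and around two hours, up to roughly double your previous value, at 10 mM. The threshold itself can move, so scaling the old null will not work. Vehicle is your negative control.

Second, use the first plate as a pilot, with both genotypes transduced from the same virus lot. The evidence behind my adjustment is slim, and the fusion has not been shown to be the cause. You also need the SD on your new instrument.

Third, size the main run around 1 mM. Two tests against vehicle at 80% power need about 19 × (SD/effect)² + 1 slices in each group. Take a cautious 0.6 h effect. You would need 15 if the SD is 0.5 h, or 27 if it is 0.7 h, so budget for several plates and spread every treatment across them.

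Fourth, put roughly 25% more slices into the 10 mM group. The pCry1-Luc signal damps more strongly, and amplitude may drop by about half. Add 5 mM wells as a fallback, and state how many traces could not be fitted.

Fifth, record several treated cycles and then wash out to check recovery. In a subset, measure calcium rhythms in the same slices to verify that the clock itself has slowed.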